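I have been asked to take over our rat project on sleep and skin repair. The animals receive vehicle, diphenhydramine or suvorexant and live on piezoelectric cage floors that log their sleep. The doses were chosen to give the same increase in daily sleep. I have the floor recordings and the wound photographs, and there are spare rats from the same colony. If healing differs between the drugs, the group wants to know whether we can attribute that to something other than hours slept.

That argument needs the two groups to have slept equally long, so I should think about what the floors detect. They register stillness and regular breathing. A rat lying awake under a sedating antihistamine can supply both, which could give diphenhydramine more false sleep than suvorexant. Subtracting vehicle will not remove an error that the drug creates, and extra rats would only make the wrong figure more precise. If a rat is awake for twelve hours, mislabeling another twelfth of that time invents an hour of sleep, which might be our whole gain.

Above all, then, I need brain and muscle recordings from drugged animals.

First, I will implant EEG/EMG electrodes in some spare rats and record them on the floors under vehicle and each drug, keeping our doses and dosing hour. I will balance the treatment order and allow washout.

Second, I will score wake, NREM and REM for each hour, with separate light and dark totals. Extra floor-scored sleep in the dark, when rats are normally active, would make me suspect sedation, although similar daily curves would not clear either drug.

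Third, for every treatment and phase, I will take piezo minutes minus EEG minutes as the bias. Then true gain = piezo gain − (drug bias − vehicle bias).

Fourth, I will calculate confidence intervals for the differences between the drugs in EEG total and NREM sleep. Unless they exclude differences that are substantial beside the gain, we must reset the doses by EEG.

The evidence for this error is thin and comes from mice, so I cannot borrow a correction for rats. Until we have our own, any healing difference could reflect more sleep, different sleep architecture or an action unrelated to sleep. If the match holds, I can say that duration alone is insufficient, while leaving sleep depth open.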